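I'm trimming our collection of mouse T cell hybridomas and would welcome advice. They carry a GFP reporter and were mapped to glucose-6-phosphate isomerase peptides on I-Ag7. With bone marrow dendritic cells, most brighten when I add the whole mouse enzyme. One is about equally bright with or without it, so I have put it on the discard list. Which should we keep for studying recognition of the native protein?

Hold on to that line. Dendritic cells make this enzyme and may present it unaided, hiding any rise. Culture the hybridoma alone, then with unfed dendritic cells plus either an antibody blocking I-Ag7 or its isotype, at 10 µg/mL. Subtract blocked from isotype percent GFP. A drop beyond replicate noise argues for keeping it, whereas brightness without presenters suggests tonic signaling. Next, compare fed and unfed monocytes from the same strain, where a lower baseline may expose enzyme dependence. Blocking cannot identify the peptide, so check the source by knockdown.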